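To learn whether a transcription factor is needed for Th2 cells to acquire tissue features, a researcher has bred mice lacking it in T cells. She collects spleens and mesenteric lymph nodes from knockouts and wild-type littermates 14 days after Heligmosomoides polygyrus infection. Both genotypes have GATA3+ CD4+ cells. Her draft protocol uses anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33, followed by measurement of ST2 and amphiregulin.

**Question 1. Will her draft give a fair test of the gene?**

No, because it suppresses the response even in wild-type cells. Both genotypes could look poor, hiding a real requirement for the gene. Th2 cells primed during infection need a tissue signal, and IL-2 with IL-33 is enough to turn about half of them ST2+. Anti-CD3/CD28 lowers their frequency and absolute number, and IL-33 restores only a little of the loss. The mechanism is unknown. Removing these antibodies matters more than any other adjustment.

**Question 2. How should she culture the cells?**

She should purify all CD4+ cells from each mouse without ST2 selection, since ST2-negative cells supply much of the final population. She then adjusts them to 0.5 million/mL in RPMI 1640 containing 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin, and seeds 1.2 mL per uncoated well of a 12-well plate. Arginine stays at its usual level of about 1.1 mM.

At seeding, she adds human IL-2 to 100 U/mL and mouse IL-33 to 25 ng/mL, then incubates for five days. IL-4 and anti-IFN-γ are unnecessary. If cells are scarce, IL-25 plus TSLP at 25 ng/mL each raises yield, although the resulting cells are less fully characterized. Neither helps without the other.

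**Question 3. How should she judge the outcome?**

Each genotype needs an IL-2-only control and an anti-CD3/CD28 control. She should first confirm that wild-type cells yield the most GATA3+ST2+FOXP3− cells in IL-2 plus IL-33, and then compare those counts between genotypes, allowing for starting Th2 numbers. Secreted amphiregulin is the clearest functional check, as IL-2 alone yields virtually none. Higher CCR8 and some KLRG1+ cells support the identification. Any bulk metabolic follow-up requires enrichment because the cultures are mixed. A knockout defect would concern a tissue-like state in culture, and residence would need separate testing in animals.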